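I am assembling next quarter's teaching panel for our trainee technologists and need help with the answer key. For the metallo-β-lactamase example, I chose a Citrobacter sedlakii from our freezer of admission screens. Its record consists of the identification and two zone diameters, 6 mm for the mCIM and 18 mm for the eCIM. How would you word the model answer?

Confirm the enzyme before writing the key. Sparse evidence suggests that this species' serine enzyme, SED-1, can consume meropenem at the mCIM's heavy inoculum, with EDTA possibly widening the zone by suppressing cells. Get carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Then compare imipenem with imipenem-relebactam in the mCIM, alongside controls of both enzyme classes. Rescue by relebactam favors a serine enzyme, in which case choose another example. Don't relabel the isolate on susceptibility and negative PCR alone, since genuine IMP-27 producers can show both. That decision requires inhibitor results or sequencing.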